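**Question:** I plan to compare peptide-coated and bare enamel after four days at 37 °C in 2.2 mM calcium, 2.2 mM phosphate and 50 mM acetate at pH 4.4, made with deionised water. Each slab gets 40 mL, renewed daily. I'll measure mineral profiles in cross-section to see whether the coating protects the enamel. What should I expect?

**Best answer:** Most people would worry about pH drift, but your large, buffered, renewed volume covers that.

The generous ion supply is more interesting, because overfeeding a process can defeat it. In yeast, too much of a receptor that directs protein destruction can leave more target intact. On enamel, similar calcium levels near neutral pH can bury a good template's effect under disordered mineral, probably through spontaneous precipitation.

But that requires supersaturation. At pH 4.4, your solution is undersaturated with respect to hydroxyapatite, and is a standard demineralising bath. Expect bare enamel to lose mineral, and coated enamel to lose less if the peptide protects it. Run it as planned and compare lesion depth and mineral loss.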